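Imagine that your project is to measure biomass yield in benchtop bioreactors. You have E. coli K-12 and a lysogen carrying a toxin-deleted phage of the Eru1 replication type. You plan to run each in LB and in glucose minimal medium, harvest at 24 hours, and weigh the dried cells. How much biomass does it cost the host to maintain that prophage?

Log turbidity throughout all 24 hours, in triplicate for each strain and medium, before you interpret any weight. The balance reports only what remains at harvest. Some K-12 lysogens of the O104:H4 phage, itself an Eru1 phage, grow normally in LB and then sink to roughly a fifth of the parent's OD. Toxin-deleted Eru1 phages can be shed plentifully without inducer, but shedding does not tell you whether your culture will decline.

Also keep the exponential starter and a harvest sample. Boil 50 μL of each for 10 minutes and run qPCR for a retained phage gene against gapA. Subtract the gapA Ct from the phage Ct, then subtract the starter's difference from the harvest's. That is ΔΔCt, and 2^−ΔΔCt approximates the fold change.

Falling turbidity with a change in the thousands probably means phage lysis. With little change, examine and plate the cells. Either way, that pellet cannot be read as a maintenance cost. Investigate metabolism wherever low weight accompanies a steady plateau and a ratio that does not follow the shortfall.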